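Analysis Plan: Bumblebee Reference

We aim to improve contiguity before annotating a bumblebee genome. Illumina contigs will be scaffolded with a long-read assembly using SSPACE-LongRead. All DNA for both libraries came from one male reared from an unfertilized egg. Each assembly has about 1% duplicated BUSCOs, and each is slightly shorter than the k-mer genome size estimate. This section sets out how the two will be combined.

Scaffolding can falsely duplicate much of the gene set when the guide carries multiple haplotypes, as with a megabubbles export of pooled diploids. Such projects need one checked pseudo-haplotype from one individual. Our male, however, developed from an unfertilized egg and is haploid, so neither input has a second allele to contribute. The low duplication and assembly lengths agree with this.

We will therefore scaffold with the long-read assembly as it stands, without purging. After routine comparison of BUSCO scores and length between inputs and output, we will proceed to annotation.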